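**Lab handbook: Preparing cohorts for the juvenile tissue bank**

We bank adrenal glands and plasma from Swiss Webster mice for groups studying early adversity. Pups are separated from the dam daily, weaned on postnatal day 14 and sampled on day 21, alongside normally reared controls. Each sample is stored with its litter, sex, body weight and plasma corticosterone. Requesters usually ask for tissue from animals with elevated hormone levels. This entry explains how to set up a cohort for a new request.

1. **Settle the weaning diet with the requester, because it can decide whether corticosterone rises at all.** Moistened complete chow tends to leave weight and resting corticosterone near control values, so it suits questions about separation with adequate nutrition. Low-protein, vitamin-free recovery gel alone lowers weight and raises corticosterone. Malnutrition may contribute, so label that tissue as combined separation and nutritional stress.

2. **Match the feeding details when repeating a cohort.** Copy the product, formulation, amount, feeding window and chow access, since adding chow weakens the effect. Read the current composition sheet, because some gels are complete and recipes change. A starting regimen is one cup for up to four pups, or two for larger litters, replaced every two to three days.

3. **Agree on humane endpoints that include failure to grow.** Never swap chow for recovery gel to improve growth. Record rescue chow as a treatment change.

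4. **Pilot each candidate diet.** Compare several separated litters per diet with several normally reared litters. The evidence comes from C57BL/6J pups at day 21 and may not transfer to our stock. Do not discount a gel effect to predict chow, where there may be none.

5. **Size the cohort in litters, since littermates are not independent.** Use about 16 × (SD/difference)² per group, with the SD of litter means, for 80% power at two-sided α = 0.05. If the difference is near zero, reconsider the diet or outcome.

6. **Add unseparated pups weaned early onto the same food** if the requester wants to attribute effects to daily separation. Normally reared controls also differ in weaning age and diet.

7. **Plot corticosterone against weight within each diet and sex before releasing tissue.** A rise confined to underweight pups suggests a nutritional contribution but does not prove one. Normal values on chow do not indicate a failed cohort.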